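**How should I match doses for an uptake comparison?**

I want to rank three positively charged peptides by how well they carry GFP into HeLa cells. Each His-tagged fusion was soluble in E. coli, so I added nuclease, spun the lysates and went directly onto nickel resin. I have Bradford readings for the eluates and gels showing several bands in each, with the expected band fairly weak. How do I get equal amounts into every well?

**Best answer:** Most people normalize by total protein, but yours may be mainly contaminants. Cationic fusions often bind nickel poorly, perhaps through tag masking, which nuclease and speed may not fix. Repurify first. Give the uncentrifuged lysates 15–18 hours of gentle mixing at room temperature in 0.2% sarkosyl, then clarify and load. Include 0.2% sarkosyl during elution and dialyze it away. Expect cleaner, folded protein, but since evidence is limited, compare flow-through blots with untreated lysate and verify brightness. Then dose by total protein multiplied by fractional purity.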